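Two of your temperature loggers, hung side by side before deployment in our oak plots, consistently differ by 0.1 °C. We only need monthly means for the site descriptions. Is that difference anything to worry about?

No, that's nothing to worry about. A difference of 0.1 °C is within the stated accuracy of most field temperature loggers, typically 0.2 to 0.5 °C, so the two agree as well as you could expect. A steady offset will carry through to the monthly means, but it is too small to matter in a site description.

Note the serial numbers and the offset in your records, and deploy them without correction. Placement will have much more influence on the readings, since direct sun can add several degrees, particularly before the oaks come into leaf. Hang them at the same height in ventilated radiation shields and you're ready to go.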